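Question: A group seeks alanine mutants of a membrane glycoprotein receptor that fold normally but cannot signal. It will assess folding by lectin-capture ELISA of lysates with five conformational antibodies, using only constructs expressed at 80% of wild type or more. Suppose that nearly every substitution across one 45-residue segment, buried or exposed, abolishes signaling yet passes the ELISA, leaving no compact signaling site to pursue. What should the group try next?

Model answer: Too little protein would be the usual suspect, but the expression threshold excludes it. The weaker link is that shape and activity are measured on differently prepared material. A molecule can look sound after isolation and unsound where it normally resides, so the two readings need not describe the same state.

Here signaling is measured in membranes, and folding after detergent and lectin. The latter format can pass many mutants that appear globally misfolded in cells. Altered epitope exposure, selective capture and reagent excess are possible explanations, none of them proven. The group therefore risks mistaking a structurally sensitive segment for a large signaling surface.

It should next test folding on membrane-associated receptor, without which the ELISA passes cannot establish an intact fold. The same five antibodies should be used for flow cytometry of fixed, permeabilized cells, covering all the passing mutants. With both assays in the linear range, binding is calculated as 100 × (mutant − mock)/(wild type − mock), and a mutant is flagged when all antibodies, spanning independent sites, fall below 50%. Reproducible disagreements should be checked against surface delivery, because lost signaling does not itself prove misfolding. The candidates worth pursuing are those that retain binding in both formats and reach the surface, yet still fail to signal.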